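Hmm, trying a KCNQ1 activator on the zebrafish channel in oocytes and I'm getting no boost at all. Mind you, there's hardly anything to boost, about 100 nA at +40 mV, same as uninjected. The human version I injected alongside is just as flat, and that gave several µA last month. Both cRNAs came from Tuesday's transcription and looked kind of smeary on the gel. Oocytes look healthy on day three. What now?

Remake the cRNA, because Tuesday's batch is very probably degraded. Your human control failed too, both preps smeared, and 100 nA is just background, so the activator hasn't had a channel to act on yet.

First, run what's left beside an RNA ladder and, if you have any, last month's good cRNA. Heat the samples in formamide loading buffer at 70 °C for five to ten minutes and use a clean tank with fresh buffer, since intact RNA can smear on a native gel. If the control is sharp and Tuesday's still smears downwards, you have your answer.

For the new prep, I'd tackle these in order:

- RNase contamination is likeliest. Use fresh water, tubes and filter tips, and clean the templates with proteinase K and phenol/chloroform, as miniprep RNase A often carries over.
- Poor templates can give mixed transcript lengths. Check that each is completely linearised and runs as one band, and avoid enzymes that leave 3′ overhangs.
- The reagents may have gone off. Transcribe the kit's control template alongside yours. If that also fails with clean handling, replace the kit. If only yours fail, remake the templates.

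Inject only RNA that gives a crisp band of the right size, about 10 to 25 ng per oocyte, and store the rest in single-use aliquots at −80 °C. Include human, zebrafish and uninjected groups, plus last month's cRNA if any survives, and record after two to four days at 18 °C.

If intact RNA still gives nothing for either, check capping and that the needle really delivers, then try another frog's oocytes. If only the zebrafish channel stays flat, sequence the construct and consider moving it into an oocyte vector with globin UTRs.

Once you have a microamp or so, test the activator on the human channel first. Leave KCNE1 out initially, because it blunts several KCNQ1 activators, including ML277 and R-L3. If both express well but only the human channel responds, try a range of concentrations, as the zebrafish channel can differ in its drug sensitivity.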